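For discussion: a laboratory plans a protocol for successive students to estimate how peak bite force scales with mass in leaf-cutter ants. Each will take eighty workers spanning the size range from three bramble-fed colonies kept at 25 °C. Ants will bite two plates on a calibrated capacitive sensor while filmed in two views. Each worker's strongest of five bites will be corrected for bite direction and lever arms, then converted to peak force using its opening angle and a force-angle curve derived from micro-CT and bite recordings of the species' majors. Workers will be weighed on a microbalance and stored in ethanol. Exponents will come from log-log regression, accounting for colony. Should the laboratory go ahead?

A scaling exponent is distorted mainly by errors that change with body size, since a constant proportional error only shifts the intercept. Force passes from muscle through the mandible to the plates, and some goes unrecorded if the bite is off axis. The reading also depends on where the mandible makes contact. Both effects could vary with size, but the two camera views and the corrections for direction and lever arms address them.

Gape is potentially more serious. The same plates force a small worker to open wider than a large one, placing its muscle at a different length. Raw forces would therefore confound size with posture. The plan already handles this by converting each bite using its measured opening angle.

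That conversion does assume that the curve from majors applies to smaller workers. What would have to be true for it to transfer? Workers of every size would need to reach their best combination of fibre length and leverage at the same angle. Yet head proportions change with size in leaf-cutters, so the optimum may move too. A small worker gaping widely might be near its own peak, and the majors' curve would then inflate a force that needed little correction.

Such an error tracks mass and passes straight into the slope. As an illustration, a 20% mismatch across a fiftyfold mass range shifts the exponent by about 0.05, enough to create or hide a modest departure from two thirds. The correction could even run the wrong way, and successive students would still agree because they share the curve.

The laboratory should first vary plate spacing within small, medium and large workers, using at least eight per class, and estimate each class's optimal angle. Students should then convert forces with size-specific curves, sharing one only if the optima agree.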